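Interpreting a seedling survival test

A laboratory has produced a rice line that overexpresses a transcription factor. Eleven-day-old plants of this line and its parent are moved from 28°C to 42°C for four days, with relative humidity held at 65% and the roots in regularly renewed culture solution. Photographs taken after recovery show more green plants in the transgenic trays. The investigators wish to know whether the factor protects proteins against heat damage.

Concluding that it does would overlook a second stress. The shoots may have died of dehydration, since transpiration can outrun uptake even from submerged roots. The air's drying power, or vapor pressure deficit, is 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100) kPa, with T in °C. This transfer raises it from 1.3 to 2.9 kPa, so a line could win simply by having less open stomata.

The remedy is to heat both genotypes in near-saturated air as well as at 65%. Use three independent experiments with about 50 plants per group, allowing ten days for recovery. Expect more survivors in humid air despite the reduced evaporative cooling, although the size of the benefit must be established for each cultivar.

An advantage that narrows near saturation points to water retention. Confirm this by measuring stomatal conductance, leaf temperature and leaf water content over at least 36 hours. Any advantage that persists suggests further protection, and justifies examining heat shock protein induction during the first half hour of heating.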